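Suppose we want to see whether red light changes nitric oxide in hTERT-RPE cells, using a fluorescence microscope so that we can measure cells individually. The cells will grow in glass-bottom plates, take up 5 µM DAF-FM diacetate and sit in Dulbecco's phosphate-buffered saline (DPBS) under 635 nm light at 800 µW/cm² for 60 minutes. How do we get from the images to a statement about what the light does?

Most people would illuminate the cells in plain DPBS and compare their brightness with that of dark controls. To see why that falls short, consider what produces each number.

A cell's brightness depends on how much dye enters, how much its esterases make responsive, and how much then reacts. Call the mean background-subtracted brightness E in exposed wells and C in covered wells. The light response is then 100 × (E − C)/C percent.

The cells' fuel changes both parts of this fraction. With 8 mM pyruvate, E − C is positive, about 15% of C straight after exposure. Without substrate, it is undetectable. With 8 mM succinate, it is negative, about a fifth of C an hour later. Meanwhile, C itself falls to roughly a third of its pyruvate value without substrate and a sixth with succinate. Dividing by C therefore cannot remove the fuel's influence, and the procedure has to account for it.

1. Add 8 mM sodium pyruvate to the DPBS by default.
2. Before committing, put pyruvate, no substrate and any other intended fuel on one plate, each with exposed and foil-covered replicates.
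3. Give each buffer cell-free wells containing free DAF-FM, since the diacetate needs esterases.
4. Image at fixed settings immediately after exposure and an hour later.
5. Check that covered wells agree closely and that raw E − C exceeds their scatter, because a small C inflates percentages.
6. If no buffer gives a rise, check loading and light dose. If cell-free wells shift similarly, or your claim requires nitric oxide itself, use an independent assay.

Why does fuel change the direction? Nobody has established the cause. Pyruvate mainly feeds respiratory complex I and succinate feeds complex II, which might matter, but cell health, dye loading or dye chemistry could also be responsible.

The choice does not depend on that answer. Keep another fuel if it gives a rise that requires cells, and otherwise image in pyruvate.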